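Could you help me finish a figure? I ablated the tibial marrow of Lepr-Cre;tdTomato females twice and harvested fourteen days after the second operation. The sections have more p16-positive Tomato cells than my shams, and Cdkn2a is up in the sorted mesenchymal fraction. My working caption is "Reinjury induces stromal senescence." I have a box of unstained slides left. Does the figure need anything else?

Use those slides to co-stain p16 with perilipin and LepR, because your positive cells are probably mostly adipocytes. Reinjured stroma turns into fat and keeps expressing Tomato. Your qPCR cannot identify the stained cells, since the sorted fraction is mixed and most mature adipocytes never reach it.

Trace each positive nucleus to its cell in a z-stack. Then, for every mouse, divide positive cells by total cells separately for adipocytes and for perilipin-negative, LepR-positive stroma. Your caption needs, at minimum, a stromal fraction above sham. Meanwhile, write "Reinjury increases p16 in Lepr-lineage cells."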